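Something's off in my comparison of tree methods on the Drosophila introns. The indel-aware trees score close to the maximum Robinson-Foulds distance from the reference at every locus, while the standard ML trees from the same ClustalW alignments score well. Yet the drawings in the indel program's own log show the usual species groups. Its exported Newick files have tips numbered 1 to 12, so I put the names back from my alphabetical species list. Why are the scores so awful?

You've very probably put the names on the wrong tips. The numbers most likely follow the order of sequences in the input alignment, and ClustalW by default reorders its output according to the guide tree. Applying an alphabetical list then shuffles the labels on a good tree, giving nearly maximal Robinson-Foulds distances. That would explain why the log drawings look right, and why the ML trees, which kept their names, score well.

To check, take one locus and compare your renamed tree with the drawing in its log. The same shape with different names confirms it. Then look for a translation table or numbered taxon list in the program's output. If there isn't one, number the sequences from 1 to 12 as they appear in the exact file the program read. Relabel, check that the tree now matches the drawing, and rescore. You shouldn't need to rerun any tree searches.

Build that mapping separately for every locus, because the order can differ between alignments. Rename with a tree library such as ape or DendroPy, since text replacement of "1" can also hit 10, 11, 12 and the branch lengths. In ape, use `tr$tip.label <- aln_names[as.integer(tr$tip.label)]`, where `aln_names` holds the names in alignment order. Assigning the list directly would scramble them again, because tips are stored in the order they appear in the Newick file.

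If the relabelled tree matches the log but still scores badly, check the comparison itself. Both trees need identical tip names and should be treated as unrooted, and in DendroPy they must share one taxon namespace. If the exported tree differs from the drawing even in unrooted shape, you may have picked up a starting tree or an early sample, so export the final or consensus tree instead.

For future runs, set `-OUTORDER=INPUT` in ClustalW and save the mapping beside each tree.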